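When you estimate lignin syringyl/guaiacyl (S/G) ratios in poplar from solid-state 13C CP/MAS spectra, subtracting a pine template gives, on average, about half the values from HSQC NMR or pyrolysis mass spectrometry and compresses their range. Subtraction still separates clearly high from clearly low samples measured the same way, but it cannot rank close ones. Constrained peak fitting removes the shortfall, usually landing within about 0.3 of HSQC, although it reads high at the lowest ratios.

One possible explanation is that subtracting pine's own shoulder near 153 ppm removes real S signal. Another is that scaling the template at 148 ppm counts overlapping S signal as G.

The comparison holds for extracted poplar measured with interrupted decoupling, a 50 MHz carbon frequency, 6.9 kHz spinning and a 2 ms contact. Results differ between labs, however, so check it on your own material, including any other hardwoods, pretreated wood or different settings. Process a few low, middle and high S/G spectra both ways. If the methods agree, use either, although agreement alone does not prove accuracy. Otherwise, run HSQC, itself semi-quantitative, on those samples and use the closer method, or report only method-specific trends if neither is close. In grasses, ferulate is expected to overlap G, so check against HSQC and try it first as the replacement if they disagree.

Here is one way to set up the fit.

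1. Model S at 153 ppm and G at 148.5 and 146.5 ppm, starting with 90% Gaussian, 10% Lorentzian shapes. Include any neighboring signals that overlap your fitting window.

2. Take starting positions and widths from two-dimensional spectra of 13C-enriched wood. Without those, try widths from softwood and your most S-rich sample, checking this unproven substitute against HSQC.

3. Refine one representative spectrum, keeping positions within 0.1 ppm of their starting values.

4. Lock positions, widths and shapes, then fit every spectrum.

5. Calculate S/G = A(153) / [A(148.5) + A(146.5)], where A is the fitted area.

6. Run the procedure seven times, varying the starting Gaussian fraction from 90% to 10%, and report the mean and standard deviation. That spread measures fitting sensitivity rather than accuracy.

For poplar S/G ratios, fit the peaks with only amplitudes varying between samples, and check a few of your own samples before processing the rest.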